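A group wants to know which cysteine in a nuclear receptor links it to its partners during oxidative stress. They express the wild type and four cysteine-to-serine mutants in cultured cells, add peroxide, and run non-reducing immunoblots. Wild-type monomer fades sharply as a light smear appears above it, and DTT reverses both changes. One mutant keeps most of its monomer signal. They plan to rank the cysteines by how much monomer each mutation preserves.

An immunoblot signal depends on both the amount of protein and how well the antibody recognizes that form. Divide the receptor into fractions: visible monomer V, monomer hidden by reversible oxidation H, and complexes F, with V + H + F = 1.

If untreated receptor is all visible monomer, the fractional band loss is L = 1 − V = H + F. A mutation could therefore preserve the band by lowering H without affecting any linkage. Reducing the lysate restores both terms together, and H may be the larger one.

To solve for F, let migration record size before reduction restores detection. Block thiols with NEM before lysis and run a non-reducing lane. Excise it, incubate in 500 mM DTT at 65 °C for 15 minutes, and adjust the DTT until recovery plateaus. Run the strip into a second gel and blot.

The monomer spot on the diagonal, D, now represents V + H. Spots at that height from larger species, totaling C, represent F. Hence F ≈ C/(C + D) and H ≈ L − F.

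Rank the mutants by F. Trust only large differences, since big complexes may enter gels poorly.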